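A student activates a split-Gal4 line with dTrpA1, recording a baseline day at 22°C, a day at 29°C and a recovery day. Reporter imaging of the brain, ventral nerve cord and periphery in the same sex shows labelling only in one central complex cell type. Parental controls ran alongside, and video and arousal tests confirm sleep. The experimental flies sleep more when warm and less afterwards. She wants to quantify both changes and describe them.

A hasty comparison with baseline alone would credit the neurons with changes caused by heat itself. Each sleep total combines the genotype's normal level, a shared response to temperature and time, and the effect of activation. Subtracting baseline removes the first, and subtracting the controls' change removes the second. This gives effect = (experimental sleep − its baseline) − (control sleep − its baseline).

A further term would be needed if the driver also labelled the ventral nerve cord, since cord cells could produce the later drop while brain cells induced sleep. That is when repeating with tsh-Gal80 matters. Here the cord was imaged and labelling is confined to one brain cell type, so there is no cord expression to subtract.

She should go ahead with the ordinary calculation, separately for the warm day and the recovery day, against each parental control and with confidence intervals. If both effects hold, she can report that activating these neurons induces sleep followed by a negative rebound. That is consistent with discharged sleep pressure, although it does not prove the mechanism.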